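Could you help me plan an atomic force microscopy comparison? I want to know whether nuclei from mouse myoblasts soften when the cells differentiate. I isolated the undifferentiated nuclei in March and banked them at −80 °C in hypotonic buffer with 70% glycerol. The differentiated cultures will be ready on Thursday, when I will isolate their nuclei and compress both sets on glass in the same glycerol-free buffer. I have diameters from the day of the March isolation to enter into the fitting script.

First give both groups the same storage history. Nuclei banked that way can stay roughly a quarter narrower and a third shorter after the glycerol is diluted, so your March diameters may no longer describe them. Smaller nuclei also tend to have higher apparent moduli. Storage alone could therefore make differentiation look like softening.

1. Grow more myoblasts and measure both groups fresh, or bank both under the same protocol for the same time.
2. If you bank them, keep part of each preparation as a fresh control. Size at least 20 fresh and 20 thawed nuclei on your glass, in the measurement buffer. Repeat after your usual delay between thawing and probing, since slow recovery remains an open question.
3. For planning only, multiply fresh width by 0.74 and fresh height by 0.67. Support for these factors is thin and comes from human material, so let your mouse values replace them.
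4. Measure every nucleus you compress. Average its long and short optical axes, then halve that to get R. Get its height h from the difference between the probe's contact positions on the nucleus and on the glass beside it. Adhered nuclei flatten, so width cannot stand in for height.
5. Calculate the adhesive contact radius as √(R(2R − h)), and use it in a two-plate contact model that includes adhesion.
6. Compare the groups at equal indentation and frequency, and plot modulus against R. Apparent modulus tends to vary across cell lines roughly as R^−2.2. If that carries over to storage shrinkage, it could double your values. This is an extrapolation, which your fresh controls will test.

Thawed nuclei may still be softer and more viscous at shallow indentation, just as fresh ones are. Familiar-looking curves are no evidence that they have kept their size.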